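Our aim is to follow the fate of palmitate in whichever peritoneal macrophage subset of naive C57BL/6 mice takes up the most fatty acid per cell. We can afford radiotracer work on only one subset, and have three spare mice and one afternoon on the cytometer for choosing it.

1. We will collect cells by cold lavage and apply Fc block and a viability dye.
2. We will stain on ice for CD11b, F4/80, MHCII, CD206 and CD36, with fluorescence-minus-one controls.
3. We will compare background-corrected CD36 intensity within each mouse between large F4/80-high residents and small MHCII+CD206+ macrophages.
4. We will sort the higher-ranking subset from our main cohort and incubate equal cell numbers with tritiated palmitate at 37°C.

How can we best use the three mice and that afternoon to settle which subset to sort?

The choice is meant to rest on fatty acid taken up per cell, but step 3 ranks the subsets by one surface protein on chilled cells. That works only if a given amount of CD36 brings about the same uptake in both, and I see little reason to assume so. Large residents are long-lived cells adapted to the cavity, while the small macrophages are continually replaced from monocytes. They may well differ in acyl-CoA synthetase activity, binding proteins and capacity for storage or oxidation, all of which keep fatty acid inside once it arrives. Palmitate can also cross membranes without CD36, so the larger cells could take up more despite staining less.

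I am less worried about the staining itself. Residents tend to be more autofluorescent, but the fluorescence-minus-one controls address that if applied to each subset. Fc block and the viability dye cover the main sources of false binding, and comparing within each mouse removes much of the variation between animals. I would not correct for size either, because the aim is uptake per cell and extra membrane is a legitimate advantage. The CD36 ranking could thus be perfectly accurate and still pick the wrong subset, and the tracer experiment would never reveal it, since only one gets tested.

The same afternoon could measure uptake much more directly with a fluorescent long-chain fatty acid such as BODIPY FL C16. In unsorted lavage, both subsets would share the same tube, probe concentration and timing. The dye alters how the fatty acid is metabolized, so I would not trust it for fate, but I am reasonably confident that a short pulse is a better guide to uptake than CD36.

I would therefore give each mouse's cells about five minutes at 37°C with albumin-bound probe, stop with cold albumin-containing buffer, and then stain the subset markers on ice. I would use low-binding tubes, since warm macrophages stick and the recovered cells could be unrepresentative. I would also hold a probe-treated aliquot on ice and subtract its signal for each subset, to allow for surface binding and autofluorescence. Then I would sort the subset with the higher corrected median in all three mice, or the more plentiful residents if there is no consistent winner.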